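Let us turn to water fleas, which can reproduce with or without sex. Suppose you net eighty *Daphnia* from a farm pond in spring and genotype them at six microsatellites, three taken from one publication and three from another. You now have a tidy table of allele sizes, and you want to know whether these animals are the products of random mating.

Before you calculate anything, ask where those markers lie. Two laboratories can give different names to overlapping pieces of DNA. Those pieces are inherited together, yet your permutation test shuffles them independently, so a sexual population can look clonal. Six markers make fifteen pairs, and if they are equally variable, one perfect duplicate adds about a fifteenth to the association index, r̄d. Netting more animals only makes false rejection likelier. So align the primers to a genome, keep the most reliably scored marker from each overlapping group, and only afterwards identify clones, collapse them and test.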